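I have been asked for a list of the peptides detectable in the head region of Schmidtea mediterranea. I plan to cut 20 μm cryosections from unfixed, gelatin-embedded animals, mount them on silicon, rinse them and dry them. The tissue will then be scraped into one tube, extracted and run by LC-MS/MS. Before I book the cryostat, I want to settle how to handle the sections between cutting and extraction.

Most people would rinse the sections and dry them under nitrogen or in a desiccator. I pause over that because rinsed, unfixed planarian sections crack with either treatment. If I were making MALDI images, I would dry them from isopropanol with supercritical CO₂, which minimizes the cracking, at least to the eye.

But what would a crack cost me here? Everything gets scraped into one tube. I will never assign a signal to a position or lay a spectrum over a photograph, and a fissured section will extract as well as a whole one. What matters is getting the material into the tube and keeping the peptides from degrading, so my steps are these.

1. I will keep the blocks frozen, cut through the head region and note how many sections go into the pool. I will also collect some gelatin without tissue as a blank.
2. I will keep the planned rinse brief and identical for every wafer, since soluble peptides can wash away.
3. I will dry the wafers under a gentle stream of nitrogen, low enough that no loose flakes blow off.
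4. I will scrape the tissue into a chilled, low-binding tube, taking as little of the surrounding gelatin as I can.
5. I will extract in cold acidified methanol, spin out the debris and evaporate the solvent from the supernatant.
6. I will redissolve the extract in dilute aqueous acid, desalt it on C18 and run it alongside the blank, which gets the same handling.

The result will be a list of peptides detected in the pool, and I won't treat a missing entry as proof of absence. None of that depends on the shape of the dried sections. I am going ahead with ordinary nitrogen drying.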